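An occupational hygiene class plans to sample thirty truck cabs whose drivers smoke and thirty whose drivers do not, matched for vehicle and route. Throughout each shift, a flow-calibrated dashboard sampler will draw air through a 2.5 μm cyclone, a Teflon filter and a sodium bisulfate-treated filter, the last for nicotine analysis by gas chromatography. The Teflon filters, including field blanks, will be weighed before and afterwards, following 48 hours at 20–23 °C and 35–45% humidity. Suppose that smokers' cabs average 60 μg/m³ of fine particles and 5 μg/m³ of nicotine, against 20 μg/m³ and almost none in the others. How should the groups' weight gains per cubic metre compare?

The Teflon filter collects the particles that pass the cyclone, so its blank-corrected weight gain divided by the air volume should track the fine-particle concentration. The question is whether anything peculiar to tobacco smoke adds or removes enough mass to upset that relationship.

One possibility is that nicotine inflates the weight in smokers' cabs. However, nicotine in diluted smoke is mostly vapour, and Teflon adsorbs little of it. It passes on to the bisulfate-treated filter, where it is trapped as a salt, and that filter is not weighed. Even if all the nicotine stayed on the Teflon as extra mass, it would add only 5 μg/m³, against a difference between groups of 40 μg/m³. The real addition should be much smaller.

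An opposite concern is that smoke particles contain semivolatile material, some of which can evaporate during sampling in a warm cab or during the 48 hours of conditioning. This could lower the smokers' result somewhat, but erasing the contrast would require losing essentially all of the smoke-derived mass. Aged, diluted smoke has already shed much of its most volatile material, so a modest loss is more plausible. Conditioning at the same humidity before both weighings also keeps retained water small and comparable.

The smokers' cabs should therefore give about three times the weight gain per cubic metre, roughly 60 μg against 20 μg, a difference of about 40 μg per cubic metre sampled. As a rough illustration, eight hours at 4 litres per minute draws 1.9 m³ and gives gains of about 115 μg and 38 μg, both readily measured on a microbalance. The nicotine appears separately in the chromatographic analysis and supports tobacco smoke as the source of the excess.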